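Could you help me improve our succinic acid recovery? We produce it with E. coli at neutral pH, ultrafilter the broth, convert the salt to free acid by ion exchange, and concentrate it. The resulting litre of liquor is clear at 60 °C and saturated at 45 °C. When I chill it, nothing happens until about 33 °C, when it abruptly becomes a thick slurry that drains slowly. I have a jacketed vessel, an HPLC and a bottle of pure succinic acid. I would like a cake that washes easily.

A dissolved concentration tells you the driving force for crystallization, but how the solid filters also depends on where and how it forms. When a product such as feruloyltyramine precipitates among living cells, seeding can lower supersaturation and still worsen filtration, so one starts unseeded. Your acid stays dissolved during fermentation, and ultrafiltration removes the cells before any crystals appear. You have a conventional cooling crystallization with late, sudden nucleation, and seeding is the right remedy.

1. Assay the liquor and estimate the crop as volume × (starting concentration − solubility at the final temperature). Measure that solubility in your own liquor, because impurities can shift it.

2. Sieve some pure acid to a narrow fraction, such as 100–200 µm. Weigh out 1–2% of the expected crop.

3. Hold the liquor at 60 °C until it is completely clear, then cool it to 42 °C. This is below saturation but comfortably above the temperature at which it crashes out.

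4. Add the seeds as a slurry in a little saturated solution. Stir just fast enough to suspend them, hold for 30–60 minutes, and confirm that they have not dissolved.

5. Cool at about 5 °C per hour initially, while there is little crystal surface to take up solute. You can go somewhat faster later. If a cloud of fines appears, warm slightly to dissolve it and resume more slowly.

6. Finish at 5–10 °C and hold until successive supernatant assays agree.

7. Filter under vacuum, rinse with a small volume of ice-cold water, and dry to constant mass. Generous washing would dissolve part of your yield.

8. Record filtration time, recovery and purity, and inspect the crystals under a microscope. Compare them with your existing batch at the same cake depth and vacuum, and adjust the seed dose or cooling rate if fines persist.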